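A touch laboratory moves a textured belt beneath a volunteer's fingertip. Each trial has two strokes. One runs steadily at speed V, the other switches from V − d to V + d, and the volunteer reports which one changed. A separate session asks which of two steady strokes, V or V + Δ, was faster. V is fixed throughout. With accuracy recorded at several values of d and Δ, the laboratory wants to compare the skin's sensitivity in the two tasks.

Let every felt speed carry independent Gaussian noise σ. Steady discrimination subtracts two estimates, giving d′ = Δ/(√2σ). Subtracting the strokes' final speeds likewise gives d′ = d/(√2σ), so equal accuracy means d = Δ. Subtracting their internal changes uses four estimates, giving d′ = 2d/(2σ), hence d = 0.71Δ.

With identical sensitivity, the complete switch, 2d, therefore measures 2Δ or 1.41Δ, which mimics a deficit. Dividing by V − d enlarges it further. It follows that you should compare (v_end − V)/V with Δ/V, taking both thresholds at the same accuracy.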